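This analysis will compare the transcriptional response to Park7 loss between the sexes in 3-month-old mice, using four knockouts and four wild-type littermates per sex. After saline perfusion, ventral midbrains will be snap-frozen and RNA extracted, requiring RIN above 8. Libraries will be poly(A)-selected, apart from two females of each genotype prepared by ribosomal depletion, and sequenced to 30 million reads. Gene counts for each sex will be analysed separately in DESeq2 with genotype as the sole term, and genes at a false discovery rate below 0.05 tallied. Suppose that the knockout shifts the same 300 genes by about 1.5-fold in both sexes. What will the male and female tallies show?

DESeq2 judges each genotype difference against the variation among replicates, and anything left out of the model counts as noise. Poly(A) selection and ribosomal depletion give substantially different profiles from the same RNA. Depleted libraries retain more non-polyadenylated and unspliced transcripts, and relative counts for many ordinary mRNAs also shift, often by as much as the 1.5-fold effect sought here. Size-factor normalisation cannot remove these gene-specific differences.

Because the female preparations are balanced across genotypes, they should not systematically bias the fold changes. They will, however, inflate the female dispersion estimates, while the males carry no such penalty. With four animals per group, power for a 1.5-fold change is already limited.

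The male tally should therefore recover a portion of the 300 genes, mainly the well-expressed ones, and the female tally will probably be much smaller, possibly near zero. This would look like a male-specific response even though the biology is identical.

The tallies will not be read as evidence of a sex difference. Preferably, the four depleted libraries will be remade by poly(A) selection. Otherwise, preparation method will be added to the female model, which should recover much of the lost power, and principal component analysis will be used to inspect the split. Sex dependence will then be tested in a joint model containing preparation, sex, genotype and a sex-by-genotype interaction. Under the stated assumption, few or no genes should show a significant interaction.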